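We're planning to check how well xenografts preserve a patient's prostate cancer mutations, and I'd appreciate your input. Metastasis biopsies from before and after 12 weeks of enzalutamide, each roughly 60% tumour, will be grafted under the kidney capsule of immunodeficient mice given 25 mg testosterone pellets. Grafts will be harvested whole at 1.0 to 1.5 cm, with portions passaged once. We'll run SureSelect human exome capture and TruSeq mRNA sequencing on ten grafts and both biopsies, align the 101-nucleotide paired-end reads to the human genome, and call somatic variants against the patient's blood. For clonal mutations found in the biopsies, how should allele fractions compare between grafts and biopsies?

An allele fraction reflects mutant copies divided by all copies read at that position. In your biopsies, roughly 40% of cells are normal human cells contributing reference alleles. As a graft grows, these are largely replaced by mouse stroma, so the human DNA becomes almost entirely tumour.

Could mouse DNA simply take over the dilution, given that you harvest whole grafts? Established grafts of this size are usually mostly tumour, with perhaps 10 to 30% mouse cells as a rough estimate. Human capture baits and alignment to the human genome then both disfavour mouse sequence, although conserved exons do get through. To cancel the gain in purity, mouse would have to supply about 40% of the aligned reads at a site. That could happen at a highly conserved exon in a stroma-rich graft, but is unlikely across your mutation set.

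Expect the clonal mutations to be retained at higher allele fractions in the grafts. A heterozygous mutation in a diploid region should rise from about 0.30 towards 0.50. One with loss of the other allele should rise from about 0.43, or 0.60 if the loss is copy-neutral, towards 1.0. Passaged grafts should look much like the first generation. Use the exomes for this comparison, since RNA fractions also reflect expression. Routine mouse-read filtering is worthwhile before calling new, graft-only variants, but the upward shift in your known mutations should be clear without it.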